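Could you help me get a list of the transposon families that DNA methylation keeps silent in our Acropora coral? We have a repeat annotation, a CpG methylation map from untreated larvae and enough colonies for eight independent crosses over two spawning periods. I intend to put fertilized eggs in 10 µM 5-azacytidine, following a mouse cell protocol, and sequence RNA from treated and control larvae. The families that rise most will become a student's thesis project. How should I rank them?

Your ranking will reflect silencing only if the larvae actually lose methylation, and that treatment may simply make them ill. Stress alone can raise transposon transcription.

Cytidine analogs are unpredictable in invertebrate embryos. In the worm Owenia, 5-azacytidine can prevent gastrulation with no measurable demethylation, while zebularine gives a usable loss of a few percent. In the anemone Nematostella, both are toxic, as is decitabine, yet GSK-3484862 lowers methylation severalfold without visible harm. That makes it promising for a coral, but kinship is no guarantee.

**Use the first spawning to find a treatment.**

1. Divide at least three independent crosses among GSK-3484862 near 5 µM, zebularine at 10, 25, 50 and 100 µM, your 5-azacytidine and matched solvent controls.
2. Follow cleavage, gastrulation, survival and planula size and form, distinguishing disorganized embryos from patterned larvae that lag behind.
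3. Measure methylated CpG calls over total CpG calls by shallow enzymatic methyl sequencing with conversion controls. Calculate control minus treated within each cross, and report absolute and relative loss.
4. Keep the lowest dose that consistently demethylates while preserving gastrulation and the body plan, even if the loss is slight.

**Use the second to build the list.**

5. Set up about 8(s/d)² + 2 crosses for 80% power to detect the loss, with d the mean pilot loss and s the standard deviation of paired differences. If s equals d, you need ten and must find more colonies.
6. Confirm global loss in siblings of the larvae used for RNA. An analog's scattered effect may leave no individual region significant.
7. Rank families by the paired expression increase of intergenic copies that were methylated in controls. Report copies within genes separately, since they may follow host transcription. Flag responses at unmethylated copies as probably indirect or off-target.

Give the student these families as candidates. Showing that methylation silences them will take independent evidence, such as disrupting DNMT1 genetically.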